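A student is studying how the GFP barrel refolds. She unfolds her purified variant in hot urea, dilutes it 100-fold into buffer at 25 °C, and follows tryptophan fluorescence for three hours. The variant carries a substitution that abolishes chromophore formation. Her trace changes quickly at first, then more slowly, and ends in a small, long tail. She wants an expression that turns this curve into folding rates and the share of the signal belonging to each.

Begin with what changes the signal. Suppose population i contains Ni unfolded molecules and folds independently at rate ki. Its unfolded number obeys dUi/dt = −ki·Ui, so the number folded by time t is Ni[1 − exp(−ki·t)]. If each molecule changes the signal by q, then Ai = q·Ni, and summing gives

F(t) = F0 + Σ Ai[1 − exp(−ki·t)].

For ordinary GFP read by its green emission, another source can enter this sum. Immature molecules may refold and then mature, typically supplying 10–20% of recovery at about 0.02 min⁻¹. That term is excluded from the folding fractions if its rate matches the variant's reoxidation rate after dithionite reduction.

This variant cannot form a chromophore, however, so the maturation term is zero. Its tryptophan signal reports conformation, and the sum stands as derived.

She should therefore fit the fewest exponentials that leave patternless residuals and report each ki with its share, Ai/ΣAj. The tail belongs in that denominator if the fit supports it. These shares equal population fractions only under the assumed parallel routes.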